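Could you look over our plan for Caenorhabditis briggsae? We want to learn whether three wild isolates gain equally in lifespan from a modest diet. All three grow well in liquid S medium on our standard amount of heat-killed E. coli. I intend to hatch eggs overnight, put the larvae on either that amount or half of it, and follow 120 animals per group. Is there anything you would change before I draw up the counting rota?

I would move the diet change to adulthood. In C. elegans, half of an adequate heat-killed ration can cause dauer arrest, while live food leaves a margin of about thirtyfold. The evidence is slight and may not transfer to your species, but you risk comparing whichever animals from each isolate escape arrest.

Bring all three isolates up on your standard amount. Once they are young adults, wash them and allocate them to the two diets. Use one heating protocol, storage routine and worm density throughout.

If you need lifelong restriction, hold off on the rota. Give each isolate 200, 100, 75, 50 and 25 percent of standard from the intended batch, alongside equivalent live food. Tally adults daily for a week. Watch for dark, slim larvae that do not pump, and confirm that they are dauers by survival in 1 percent SDS.

Choose a reduced ration on which almost every larva of all three isolates matures. Verify adulthood before the first survival count, and repeat the check whenever the batch changes.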